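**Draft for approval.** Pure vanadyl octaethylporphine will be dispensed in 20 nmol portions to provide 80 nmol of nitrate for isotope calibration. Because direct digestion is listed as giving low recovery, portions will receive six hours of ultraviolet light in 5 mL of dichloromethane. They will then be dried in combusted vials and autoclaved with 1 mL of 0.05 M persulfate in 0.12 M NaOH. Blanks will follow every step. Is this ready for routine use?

**Comments.** The draft adds a stage to rescue a weak reaction without asking whether the reaction mixture is adequate. When a reagent nearly exhausts one of its own components, low recovery can be mistaken for stubbornness in the sample, and the rescue brings avoidable costs.

Here, persulfate breakdown takes about 0.1 M of the 0.12 M hydroxide. Working around this recipe costs six hours per batch and introduces solvent nitrogen, which can dominate the blank.

Strongly alkaline persulfate gives nearly complete conversion of this dried standard without irradiation. The listed low recovery probably comes from insufficient base rather than from the pigment's stability. Please revise as follows.

1. Prepare 0.05 M recrystallized potassium persulfate in 0.5 M NaOH (1.35 g and 2.0 g per 100 mL).
2. Dry the portions completely from minimal solvent, add 1 mL, cap tightly, and autoclave for 55 minutes at 120°C.
3. In the first batch, include irradiated splits and blanks for both treatments.
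4. Confirm about 80 nmol of net nitrate and matching δ15N, then drop irradiation for this standard.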